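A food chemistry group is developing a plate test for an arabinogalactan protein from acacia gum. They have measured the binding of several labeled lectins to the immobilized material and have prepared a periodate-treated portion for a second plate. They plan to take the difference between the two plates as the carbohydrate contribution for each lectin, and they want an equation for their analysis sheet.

The interior of this gum is rich in 3-substituted galactose, which lacks the vicinal diols that periodate cleaves. Many outer residues have them.

For one lectin, let T be the accessible susceptible sites, R the accessible resistant sites, and H the hidden resistant sites, each weighted by affinity. Well below saturation, the background-corrected signal is proportional to their accessible total:

Native = k(T + R).

If oxidation destroys a fraction d of T and exposes a fraction u of H, then:

Oxidized = k[(1 − d)T + R + uH].

Subtracting gives:

Native − Oxidized = k(dT − uH).

The difference omits R entirely and turns negative whenever exposure outweighs destruction, even though every site is carbohydrate. Its sign can differ between lectins.

Exposure is an unproven model, and these lectins may not recognize the interior. Therefore, titrate periodate against mock-treated gum and report each lectin separately. Check gains by reducing residual aldehydes, competing with sugar on the oxidized gum, and testing an oxidized nonbinding glycoprotein. Do not label the remaining signal as protein recognition.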